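Anyone growing colon cells would naturally assume that a healthy sheet means an adequate support. On standard coated membranes, the sheets do thrive with their tops in air. Remove the oxygen from that side and add bacteria, however, and they disintegrate. An anchored collagen film on a larger-pored membrane keeps them whole, possibly by softening the surface and spreading nutrients.

The difference between an adequate support and an inadequate one emerges when the cells are pressed. Any inspection made in easy conditions can miss such a shortfall. Consider a case from protein trafficking.

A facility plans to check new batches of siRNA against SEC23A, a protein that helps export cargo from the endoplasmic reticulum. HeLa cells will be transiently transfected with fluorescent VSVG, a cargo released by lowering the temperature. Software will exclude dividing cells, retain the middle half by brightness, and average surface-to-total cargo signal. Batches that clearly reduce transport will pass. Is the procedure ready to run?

The cells that this software retains are like the sheets in air, comfortable enough to conceal a weakness. The counterpart of oxygen loss and bacteria is a flood of cargo, found in the brightest cells. Without them, the measured effect will be small, and good batches could be rejected. The facility need not add a stress, since uneven transfection supplies one.

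The analysis should change first. Depleting SEC23A reduces transport by around 10% in low-to-medium expressers and around 30% in high ones, probably because its relative SEC23B covers ordinary traffic. Keep healthy bright cells, at exposures that do not saturate the camera. Report low, medium and high expressers separately, using the same boundaries for treated and control cells and at least 50 cells per group. Take the top fifth of controls as a starting definition of high, and judge each batch on that class.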